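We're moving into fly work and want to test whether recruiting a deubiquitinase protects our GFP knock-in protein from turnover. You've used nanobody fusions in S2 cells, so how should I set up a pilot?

I haven't done bench work myself, but I'd start by transiently expressing a vhhGFP4 fusion to the USP2 or USP21 catalytic domain in S2 cells.

- Cotransfect your GFP target and an mCherry reference, both under Actin5C promoters.
- Put the fusion under the metallothionein promoter to limit toxicity. After a day, induce with 0, 100 or 500 µM copper sulfate.
- Compare it with a catalytically dead fusion, nanobody alone and untethered DUB.
- Try the weaker R35Q nanobody alongside, since tight binding can let even a dead DUB protect the target. The best affinity in flies is uncertain, so keep whichever better separates active from dead.
- Read GFP/mCherry by flow 24 hours after induction. Confirm by western and cycloheximide chase, since nanobody binding can brighten GFP.

Check first that bortezomib raises your target, as S2 cells may lack its E3 ligase. If it doesn't, test directly in the knock-in using UAS fusions and en-GAL4, with the anterior wing disc as your internal control.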